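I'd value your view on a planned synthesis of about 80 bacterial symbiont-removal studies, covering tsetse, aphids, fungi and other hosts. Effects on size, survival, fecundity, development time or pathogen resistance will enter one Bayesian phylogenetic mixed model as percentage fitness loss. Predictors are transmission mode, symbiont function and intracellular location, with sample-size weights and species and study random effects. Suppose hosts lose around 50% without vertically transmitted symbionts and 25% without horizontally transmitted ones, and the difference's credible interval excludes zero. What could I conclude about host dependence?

The readout is the proportional drop in host performance after symbiont removal. It responds to the lost benefit, but also to the trait measured and any harm from the removal treatment. If dependence were unrelated to transmission, both groups should show similar losses unless those other influences differed systematically between them.

Pooling traits is one possible source, since fecundity can collapse while body size changes modestly. Creating a 25-point gap, however, requires both a large difference in sensitivity and a strong imbalance. As a rough illustration, sensitive traits would have to show losses 50 points greater and make up 75% of vertical measurements but only 25% of horizontal ones. Nothing described suggests such sorting, so mixed traits more probably add scatter. Adding trait type to the model would check this directly.

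Antibiotics or heat could likewise reduce fitness in a host with no dependence at all. Harm common to both groups would inflate both losses, though, and explaining the gap would require severe toxicity concentrated in the vertical group. Repeated work on aphids or tsetse is also unlikely to create it, because the phylogenetic, species and study terms account for that clustering.

The result would support the conclusion that hosts depend more on vertically transmitted symbionts, losing about 25 percentage points more measured fitness, or roughly twice as much, after allowing for function, location and ancestry. Horizontally transmitted symbionts still appear to provide appreciable benefit. This is a comparative association under the conditions studied, and it does not establish whether vertical transmission or dependence evolved first.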